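To screen inhibitors of ornithine decarboxylase, one can watch fluorescence fall as the enzyme's product replaces a dye inside a ring-shaped host. Inhibitors usually arrive in DMSO, which has a slight affinity for that host. At ordinary solvent levels it swamps the dye, leaving little signal to lose.

What carries over to other experiments is that an auxiliary substance's influence depends on its amount as well as its affinity.

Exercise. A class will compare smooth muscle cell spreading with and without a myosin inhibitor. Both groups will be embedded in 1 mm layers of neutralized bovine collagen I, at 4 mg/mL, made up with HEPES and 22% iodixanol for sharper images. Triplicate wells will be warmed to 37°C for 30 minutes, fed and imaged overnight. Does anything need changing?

Solution. Both groups share one very concentrated auxiliary, and matching controls cannot rescue a process that it shuts down in both. Iodixanol is the counterpart of DMSO, and collagen's self-association is the counterpart of dye binding. With no network to spread in, both groups could look alike, making the inhibitor seem ineffective.

Iodixanol really does inhibit collagen assembly. The block is reversible, but 3% can suffice to prevent a gel. Have the class cast without it and incubate for 30–60 minutes, until tilting causes no flow. They should then apply isotonic 22% iodixanol medium, renew it two or three times about hourly, and leave it on for imaging. Verify in advance that gels treated this way last overnight and support spreading.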